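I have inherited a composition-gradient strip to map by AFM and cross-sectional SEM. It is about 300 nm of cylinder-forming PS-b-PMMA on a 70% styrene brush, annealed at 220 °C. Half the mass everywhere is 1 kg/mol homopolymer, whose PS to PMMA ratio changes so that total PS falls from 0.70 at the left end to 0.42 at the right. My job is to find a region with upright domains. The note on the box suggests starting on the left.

I will start on the right. The note makes sense for neat copolymer, whose cylinders stand on this brush, but these short chains probably crowd the substrate and reverse the outcome. On the left, I expect horizontal cylinders, which let PS and its homopolymer cover the brush. On the right, I expect mostly vertical lamellae, which give both homopolymers access, even through 300 nm. The evidence for this is narrow, so I will cleave both ends and follow the domains down to the substrate before trusting any AFM map.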